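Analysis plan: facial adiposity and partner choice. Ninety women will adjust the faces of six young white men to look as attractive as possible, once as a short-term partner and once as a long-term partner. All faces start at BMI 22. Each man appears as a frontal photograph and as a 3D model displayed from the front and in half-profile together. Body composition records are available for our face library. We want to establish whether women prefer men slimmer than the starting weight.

A single average over all trials could suggest a general preference for leanness that comes entirely from the photographs. Two-view 3D faces tend to be set heavier, even with identical men and slider limits. Format is likely to matter far more than which women we recruit or whose faces supply the transform.

Predictions. We will anchor each prediction on data from the same format. Lacking 3D data, we will add about 1.4 units to the photographic expectation, giving roughly 21 for photographs and roughly 22 for models. This allowance rests on narrow evidence, so we will also measure it.

Stimuli. Fat and muscle will have separate transforms because BMI mixes them. We will rank library faces on each component, controlling for age, height and the other component, and average ten at each extreme. Fifteen steps spanning ±4 units will follow from new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

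Primary analysis. Every woman will complete both formats in randomized blocks. For each component, we will subtract her photographic mean from her 3D mean and report the average difference with a confidence interval. Each format will be tested against 22 before any pooling. We will claim a preference for slimming across formats only if both show it.

Relationship context. Short-term minus long-term contrasts will be calculated within format, followed by a test of the context-by-format interaction. A small shift toward muscle may appear in both despite different absolute settings.

Response checks. Indifference would also produce a mean near 22, so we will inspect trial distributions and confirm that participants can see the transforms.

Interpretation. Viewpoint, rendering and landmarking differ together here. Separating viewpoint would require a front-only 3D condition. Neither format will be treated as closer to real-life preference.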